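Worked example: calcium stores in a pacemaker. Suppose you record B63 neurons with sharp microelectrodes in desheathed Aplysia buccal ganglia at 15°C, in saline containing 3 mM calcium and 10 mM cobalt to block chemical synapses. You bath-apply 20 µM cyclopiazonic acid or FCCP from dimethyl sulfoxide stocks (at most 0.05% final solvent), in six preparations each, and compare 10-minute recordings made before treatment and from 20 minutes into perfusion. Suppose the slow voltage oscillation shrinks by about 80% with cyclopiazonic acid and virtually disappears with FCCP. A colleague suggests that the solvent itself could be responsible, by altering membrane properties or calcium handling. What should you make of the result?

Your colleague's mechanism exists, but the dose matters. At 0.05%, dimethyl sulfoxide is about 7 mM, adding under 1% to the osmolarity of a marine saline, and it equilibrates quickly across membranes. Substantial effects on excitability or calcium handling generally need concentrations around ten or more times higher. To explain your result, this trace would have to remove at least four fifths of the oscillation, which is very unlikely. A vehicle-only recording would document that, along with stability over time, but I wouldn't expect it to change the reading.

The specificity of the drugs deserves more thought. Cyclopiazonic acid at 20 µM is a standard way to inhibit the reticular calcium pump and deplete that store. FCCP collapses the mitochondrial potential, which disrupts calcium uptake but can also lower ATP and shift pH, so its effect doesn't by itself make mitochondria the pacemaker.

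I would take the suppression as a real drug effect, supporting an oscillation that depends on intracellular calcium handling and needs no chemical transmission. Cyclopiazonic acid gives the more direct evidence, implicating the endoplasmic reticulum, while FCCP is consistent with a need for working mitochondria. The solvent is not a credible explanation.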